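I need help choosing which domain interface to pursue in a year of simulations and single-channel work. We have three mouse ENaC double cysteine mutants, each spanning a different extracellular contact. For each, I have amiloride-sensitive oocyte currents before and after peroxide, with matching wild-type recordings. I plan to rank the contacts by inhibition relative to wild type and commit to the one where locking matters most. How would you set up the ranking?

Before ranking anything, remeasure each pair with a short, dilute copper pulse, with its two single mutants alongside. Peroxide can remove a large share of current through one unpartnered cysteine. Wild type cannot reveal this, and it can differ between sites, so your winner might simply contain the most easily damaged thiol. Copper can form the link without that loss.

Put wild type, both singles and the double through these steps for every contact.

1. Give 10 mM DTT alone for two to five minutes. A response unique to the double suggests it is already bonded, so reduce and wash it before trying oxidants.
2. Perfuse fresh oocytes with 1 µM copper sulfate for about 40 seconds, starting with wild type. Support for this dose comes from just one pair, so inspect the controls at every site.
3. Wash, then give 10 mM DTT for one minute. Accept a link when the change is specific to the double, persists through washing and reverses.
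4. On separate oocytes, use 0.045% peroxide for three minutes, a one-minute wash and two minutes of DTT. A single mutant that loses more than wild type and fails to recover has undergone a side reaction.
5. Calculate R as amiloride-sensitive current after treatment over that before. Assuming independent effects, R_expected = R_single1 × R_single2 / R_wildtype, and inhibition from linking is 1 − R_double / R_expected.
6. Score each contact using the reagent that moves its controls least. Check any large correction against the other reagent, since linking and side oxidation compete for the same thiol and make the formula approximate.

These scores describe whole-cell current. A contact may rank low because few channels became linked, so weigh that before discarding it. For your simulations, remember that copper may catalyze a disulfide or bridge the thiols itself. DTT also binds copper, so reversal cannot tell you which to model.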